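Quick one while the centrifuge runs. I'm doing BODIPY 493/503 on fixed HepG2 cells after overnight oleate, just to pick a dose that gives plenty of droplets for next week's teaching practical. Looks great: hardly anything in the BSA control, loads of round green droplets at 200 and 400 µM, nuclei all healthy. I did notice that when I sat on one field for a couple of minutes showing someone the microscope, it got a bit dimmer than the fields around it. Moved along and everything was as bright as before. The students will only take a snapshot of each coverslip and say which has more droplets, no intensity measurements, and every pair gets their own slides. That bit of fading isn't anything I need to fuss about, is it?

No, that's just ordinary photobleaching. BODIPY 493/503 fades under a couple of minutes of continuous light, but only where you're illuminating, and it won't affect a snapshot comparison with such a clear difference.

Just tell the students to focus using the nuclei or transmitted light, move to a fresh field for the picture, and close the shutter while they chat. Have them set the exposure on the oleate coverslip and keep it for the control, since auto-exposure can make an almost empty sample look surprisingly green.

I'd go with 200 µM, as it already gives you plenty of droplets. Stain the slides the day before or that morning, and keep them in the fridge in the dark.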